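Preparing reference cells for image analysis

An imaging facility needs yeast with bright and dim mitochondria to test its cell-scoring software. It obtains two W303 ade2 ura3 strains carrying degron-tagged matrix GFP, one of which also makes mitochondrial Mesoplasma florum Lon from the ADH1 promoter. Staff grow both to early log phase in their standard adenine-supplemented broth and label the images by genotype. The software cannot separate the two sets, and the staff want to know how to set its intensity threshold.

Change the cultures before adjusting the threshold. In ade2 yeast, mf-Lon causes detectable loss only after adenine becomes limiting and growth slows. A constitutive promoter does not bypass this requirement, so both sets of images probably contain bright cells. Prepare the dim population as follows.

1. Make medium containing 0.67% yeast nitrogen base without amino acids, 2% glucose and 19 mg/L adenine. Add leucine to 380 mg/L, every other standard amino acid and uracil to 76 mg/L each, and para-aminobenzoic acid to 7.6 mg/L. The adenine matters most, as 50 mg/L is enough to block degradation.
2. Start each strain from a fresh colony in 5 mL within a 50 mL tube. Include a strain whose GFP lacks the degron, and keep a second culture of the protease strain in high adenine.
3. Incubate at 30°C and 180 rpm for 16–18 hours. Do not refresh the cultures before imaging, because this restores adenine.
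4. Look for reddening, which shows that adenine is depleted. The vacuolar pigment fluoresces in the mCherry channel, so take care if the software uses that channel to outline mitochondria.
5. Image all cultures at the same age with identical settings. Untagged mitochondrial GFP brightens during induction, which makes an earlier sample an inadequate reference on its own.
6. Confirm the loss by eye before assigning labels. Expect roughly four cells in five, or more, to lose most of their signal. Genotype alone will therefore mislabel some cells.
7. Choose the threshold from the verified bright and dim cells, and test it on separate images.

Why adenine matters is unknown, and the evidence comes chiefly from reporter imaging in W303 ade2 cells. Adenine prototrophs and unsupplemented YPD are untested, so check reporter loss against a protease-free control before substituting either. The requirement is not universal, since transfected human cells show partial loss without adenine withdrawal.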